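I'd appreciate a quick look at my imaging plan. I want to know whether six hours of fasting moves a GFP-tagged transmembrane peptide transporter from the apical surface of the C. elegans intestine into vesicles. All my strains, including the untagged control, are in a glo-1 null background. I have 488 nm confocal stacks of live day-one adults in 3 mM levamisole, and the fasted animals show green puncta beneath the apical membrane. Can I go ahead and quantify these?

Yes, quantify the live stacks. The usual worry with intestinal puncta is that autofluorescent gut granules get counted as vesicles. When that happens, a short treatment with 95°C water can remove nearly all their signal at 488 and 561 nm, generally sparing membrane-anchored tags. Your animals, however, are glo-1 nulls, which fail to make those granules. Heating has no useful job to do here, and it would round the lumen beside the very membrane you are measuring.

Follow the ordinary routine:

1. Use identical, unsaturated settings for fed and fasted animals, and keep their time on the pad similar.
2. Choose the same intestinal cells and comparable optical sections in every worm.
3. Subtract the diffuse background measured in your untagged strain under each feeding condition.
4. With filenames masked, outline the apical membrane and cytoplasm, and count puncta using a single threshold.
5. Report puncta per unit area and the ratio of cytoplasmic to apical intensity for each animal, repeating on independent days.

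If both rise with fasting, that supports redistribution of the transporter in this background.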